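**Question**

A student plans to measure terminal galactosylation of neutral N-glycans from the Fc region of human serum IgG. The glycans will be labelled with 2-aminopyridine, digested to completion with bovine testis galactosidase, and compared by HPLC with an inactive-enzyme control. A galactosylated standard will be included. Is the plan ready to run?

**Model answer**

The measurement relies on one enzyme recognising every relevant form, and a resistant variant would lower the total. This happens in zebrafish eggs, where β1-4 galactose can cap the galactose of Lewis x. The cap withstands the bovine enzyme and blocks α1-3,4 fucosidase, so unchanged peaks there cannot establish absence.

That error requires galactose linked to galactose. Human IgG Fc glycans are thoroughly characterised, and their terminal galactose sits on N-acetylglucosamine, a linkage the enzyme readily cleaves. Their fucose is on the core and does not obstruct it.

The plan is ready. Confirm that the standard digests fully, score losses of one or two galactoses, and treat unshifted peaks as lacking terminal galactose.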